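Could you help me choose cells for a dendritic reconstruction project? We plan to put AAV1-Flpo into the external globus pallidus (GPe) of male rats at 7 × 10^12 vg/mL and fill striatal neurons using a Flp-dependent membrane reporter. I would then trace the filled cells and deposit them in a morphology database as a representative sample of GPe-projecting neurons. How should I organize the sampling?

A quick deposit would misdescribe your cells as representative of a projection that arises from both striosomes and matrix. This design fills matrix neurons almost exclusively, echoing GPe's boutons, most likely through forward transsynaptic spread. Selective retrograde uptake remains possible, and outcomes vary among laboratories.

Before tracing dendrites, compare your cells' compartment densities with anterogradely labeled GPe boutons and with FluoroGold labeling from GPe in other rats. If they track the boutons, deposit them as putative GPe recipients. For a representative projection sample, select cells with the conventional retrograde tracer instead.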